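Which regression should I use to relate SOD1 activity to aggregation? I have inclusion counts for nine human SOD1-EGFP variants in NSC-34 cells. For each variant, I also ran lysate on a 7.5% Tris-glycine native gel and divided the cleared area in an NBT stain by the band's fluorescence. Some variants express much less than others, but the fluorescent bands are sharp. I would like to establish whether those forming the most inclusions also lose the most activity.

Remeasure the activities before fitting anything. Under those conditions, SOD1-EGFP and the cells' own SOD1 migrate too closely to quantify separately. Sharp fluorescent bands cannot rule this out, since only the activity stain reveals the mouse enzyme.

Your current axis is really (fusion activity + host spillover) / fusion fluorescence. The error should be largest for your dimmest and least active variants. If those also aggregate most, a real relationship could flatten out, whichever regression you choose. The bias has not been measured, so there is no established correction factor.

Keep your inclusion counts, as EGFP is fine for imaging and denaturing Westerns, but repeat the gels with SOD1-tdTomato. Confirm that untransfected and G85R-tdTomato lysates leave no clearing at the fusion positions, adjusting run length or acrylamide percentage if necessary. Within the linear range, divide background-corrected fusion clearing by the corresponding fluorescence and normalize to wild type on each gel. Measure the same species throughout, including monomers, and record dimer fraction separately.

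Plot those values against inclusion frequency, remembering that they describe only soluble protein.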